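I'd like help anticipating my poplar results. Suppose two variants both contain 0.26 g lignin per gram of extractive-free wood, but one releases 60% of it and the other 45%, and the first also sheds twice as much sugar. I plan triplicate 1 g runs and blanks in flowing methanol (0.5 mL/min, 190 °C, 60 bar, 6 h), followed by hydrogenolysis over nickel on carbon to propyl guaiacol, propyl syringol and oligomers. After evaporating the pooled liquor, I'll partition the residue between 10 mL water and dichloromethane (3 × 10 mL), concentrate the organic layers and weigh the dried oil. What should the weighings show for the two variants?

Each gram of wood holds 260 mg of lignin, so the variants release 156 and 117 mg. Once dissolved, a fragment is swept to the catalyst, where its ether bonds are cleaved and its reactive side chains stabilised. Any fragments that recombine still count as oil. Forming propyl monomers removes oxygen, costing those units roughly 15% of their mass, while oligomers lose less. The resulting phenols survive evaporation and partition strongly into dichloromethane. Prolonged warm vacuum drying could remove some propyl guaiacol, but ordinary drying should cause small, similar losses in both variants.

The extra sugar could inflate the first weighing if it followed the lignin. However, it arrives mainly as sugars, methyl glycosides and polyols, which strongly prefer the water. Minor furanic or other less polar products may cross over, but plausibly amount to a few milligrams, against a 39 mg difference in released lignin.

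The weighings should therefore track lignin release, at nominally 0.156 and 0.117 g, and probably slightly less in practice, roughly 0.14–0.15 and 0.10–0.11 g. The first variant should give about one-third more oil, with its doubled sugar release ending up almost entirely in the aqueous layer.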